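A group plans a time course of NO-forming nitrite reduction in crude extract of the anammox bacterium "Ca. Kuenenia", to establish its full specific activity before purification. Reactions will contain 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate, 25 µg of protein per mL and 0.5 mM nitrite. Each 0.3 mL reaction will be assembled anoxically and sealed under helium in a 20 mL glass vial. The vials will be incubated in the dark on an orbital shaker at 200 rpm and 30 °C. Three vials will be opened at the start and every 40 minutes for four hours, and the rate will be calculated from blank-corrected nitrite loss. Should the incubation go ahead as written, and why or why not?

Let's start with what could remove nitrite without the enzyme. At pH 6.2 we are about three units above the pKa of nitrous acid, so only a thousandth is protonated, and the blanks cover chemical loss. Ascorbate is in excess, while darkness and anoxic sealing protect the mediator. Evaporation is trivial too, since saturating the headspace takes about 30 mg/L × 0.02 L = 0.6 mg of our 300 mg of water.

The protein looks more vulnerable, because we have only 25 µg/mL × 0.3 mL = 7.5 µg. Assuming a vial floor of 4 cm² and a typical adsorbed layer of 0.2 µg/cm², the gas interface could hold 4 × 0.2 = 0.8 µg, about a tenth of it, with the glass taking more. Those assumptions don't establish the loss, but shaking keeps renewing that surface for four hours, so we risk progressively unfolding a dilute enzyme. Neither blanks nor triplicates would correct that underestimate.

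Do we gain anything from shaking? All the reactants are dissolved, so its only real job is to clear potentially inhibitory NO. Our liquid depth is about 0.3 cm³ / 4 cm² = 0.075 cm. The diffusion time, depth squared over diffusivity, is roughly 0.075² / (2 × 10⁻⁵ cm²/s), or 280 seconds. Even several times that is shorter than our 40-minute sampling interval, and poorly soluble NO strongly favors the large headspace. We should therefore lose it readily from a still layer.

So we should change the incubation: mix gently once, then leave the vials unshaken at 30 °C. We can be fairly confident that shaking is unnecessary, though damage from it remains an inferred risk, and we would expect an equal or higher rate without it. As one precaution, we should calculate specific activity only from the early, linear part of the time course.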